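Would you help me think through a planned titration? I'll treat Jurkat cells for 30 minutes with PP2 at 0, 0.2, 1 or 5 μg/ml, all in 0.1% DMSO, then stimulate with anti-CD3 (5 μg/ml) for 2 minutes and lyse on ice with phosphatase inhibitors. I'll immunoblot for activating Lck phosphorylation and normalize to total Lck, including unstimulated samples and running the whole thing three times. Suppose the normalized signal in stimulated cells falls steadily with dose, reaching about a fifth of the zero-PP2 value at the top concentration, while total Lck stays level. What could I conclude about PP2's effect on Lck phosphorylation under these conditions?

Your readout is phosphorylation of Lck at Tyr394, which is largely autophosphorylation and is continually opposed by phosphatases. Inhibiting the kinase for 30 minutes should therefore lower it, and level total Lck argues against protein loss as the explanation.

DMSO could shift the baseline, but 0.1% for this long is mild, and every sample receives the same amount. It cannot by itself produce a decline that tracks PP2 dose.

I would also consider antibody specificity, since the activation loop is conserved across Src-family kinases and Fyn runs close to Lck. For that to explain your result with Lck unaffected, other kinases would have to supply at least four fifths of the starting band. That is unlikely in Jurkat cells, where Lck is the dominant Src-family kinase. A smaller contribution could alter the exact percentage without changing the interpretation.

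You could conclude that PP2 pretreatment reduces activating Lck phosphorylation dose-dependently in anti-CD3-stimulated Jurkat cells, by about 80% at 5 μg/ml (roughly 17 μM) relative to vehicle at two minutes, without changing Lck abundance. This fits inhibition of Lck autophosphorylation. Because a good deal of Lck is already phosphorylated at Tyr394 in resting cells, your unstimulated samples will show how much of the signal being suppressed is basal and how much was added by anti-CD3.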